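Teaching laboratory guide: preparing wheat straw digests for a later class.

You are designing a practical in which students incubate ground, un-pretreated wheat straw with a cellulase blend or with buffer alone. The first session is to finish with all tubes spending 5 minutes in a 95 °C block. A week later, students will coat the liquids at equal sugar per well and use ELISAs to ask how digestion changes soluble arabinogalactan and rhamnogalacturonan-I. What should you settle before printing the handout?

Settle whether the tubes should go in the block. When raw corn stover or switchgrass is incubated in buffer alone, this heating substantially weakens both signals in the liquid, presumably through precipitation of proteins linked to the glycans. Wheat straw might be affected too, with or without enzyme. A class that heats every tube could therefore measure digestion against a lowered baseline and see nothing amiss.

Rehearse with the straw, buffer and enzyme that the students will use.

1. Prepare duplicate digests and duplicate buffer-only incubations.
2. At the end of the incubation, mix each slurry and divide it in two. Hold one half at 95 °C for 5 minutes and put the other on ice.
3. Centrifuge all portions in the cold and collect the liquids.
4. Measure total sugar and coat the same amount in each well.
5. Probe with one arabinogalactan antibody and one rhamnogalacturonan-I antibody. Compare each heated half with its chilled partner, using the spread between duplicates to judge any difference.
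6. If heating lowers either signal in the digests, try 5 minutes on ice, cold centrifugation and freezing of the liquid. This will not necessarily serve as a stop, since the enzyme remains intact and could start working again as the plates dry.
7. Test that possibility by adding the class dose of enzyme to clarified buffer-only liquid immediately before coating. Both signals should match those of the same liquid without the addition.

Give digests and their controls identical handling in the handout. Retain the block if heated and chilled halves agree. If heating lowers the signals and step 7 shows no change, specify the cold procedure for every tube. If both checks fail, limit this ELISA exercise to unheated, buffer-only extracts, clarified cold and frozen until the second session.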